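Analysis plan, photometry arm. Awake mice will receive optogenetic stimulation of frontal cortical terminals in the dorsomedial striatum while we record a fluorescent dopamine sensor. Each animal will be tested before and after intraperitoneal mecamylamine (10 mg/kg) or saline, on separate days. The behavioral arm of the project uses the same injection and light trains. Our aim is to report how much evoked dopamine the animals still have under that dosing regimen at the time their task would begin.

This injection can mislead when the aim is to decide whether frontally evoked dopamine needs nicotinic receptors. It leaves the response essentially intact, whereas infusion at the recording site removes more than half. Our question, however, is what the systemic dose itself does, and injection tests that directly.

For each mouse, we will divide the response at task time by its preinjection baseline and compare drug with saline in a paired analysis. We expect little change. We will inject as planned and report the difference, with its confidence interval, as the effect of this regimen.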